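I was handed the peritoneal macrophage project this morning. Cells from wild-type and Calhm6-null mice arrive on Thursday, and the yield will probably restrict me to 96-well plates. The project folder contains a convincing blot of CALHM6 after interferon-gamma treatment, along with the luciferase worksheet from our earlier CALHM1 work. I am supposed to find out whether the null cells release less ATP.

I cannot simply reuse the CALHM1 trigger. Briefly stripping calcium would probably make the genotypes look identical, even with CALHM6 strongly induced. The blot tells me about total protein, and most of that probably waits inside the cell until it is recruited to the surface.

What I need is time for ATP to build up during activation. I will put about 50,000 resting cells in each well and keep them in ordinary medium with its calcium. Half the wells of each genotype will get 50 µg/ml poly(I:C) plus 100 ng/ml LPS. Every well will get 1 mM ARL 67156 at that same moment to limit ATP breakdown. Then I will leave the medium untouched for three hours at 37°C.

I will read the supernatants by luciferase against standards in that medium and subtract the null cells' stimulated increase from the wild-type increase. The difference may be only around ten nanomolar, so I need LDH measurements and a three-hour ATP spike recovery check. The evidence behind this timing is thin, so any spare wells will go to a time course.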